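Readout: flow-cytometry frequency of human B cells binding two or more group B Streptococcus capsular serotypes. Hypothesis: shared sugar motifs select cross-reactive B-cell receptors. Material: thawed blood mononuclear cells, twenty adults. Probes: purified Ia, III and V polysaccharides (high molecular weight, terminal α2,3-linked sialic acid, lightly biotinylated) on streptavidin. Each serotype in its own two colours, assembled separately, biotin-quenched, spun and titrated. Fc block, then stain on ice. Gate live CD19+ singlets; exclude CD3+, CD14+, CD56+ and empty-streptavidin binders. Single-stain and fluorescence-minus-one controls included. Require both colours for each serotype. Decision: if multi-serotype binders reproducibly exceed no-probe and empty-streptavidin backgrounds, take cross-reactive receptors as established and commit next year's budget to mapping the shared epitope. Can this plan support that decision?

I need multi-serotype staining to mean that one B-cell receptor recognizes more than one capsule, so I should work out what else could produce it.

Fluorophore-specific cells should fail the two-colour requirement, and streptavidin binders are excluded. Separate assembly and biotin quenching limit mixed probes, while spinning removes large aggregates. The singlet, viability and lineage gates deal with most doublets, dead cells and monocytes, and the staining controls cover spillover. I see no reason to add anything there.

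What remains is binding to the polysaccharide itself. All three probes are long, multivalent displays of α2,3-linked sialic acid, and B cells carry sialic-acid-binding lectins independently of their antigen receptors. CD22 strongly prefers α2,6 linkages, so it is a weak candidate, but that does not dispose of other Siglecs, such as Siglec-5 or Siglec-10, which can recognize α2,3 linkages. Surface sialic acids may mask these lectins, although a highly multivalent probe can overcome masking. Staining on ice and Fc block would not prevent this.

Would any control reveal it? A cell binding through a lectin would take up both colours of each serotype and ignore empty streptavidin. It would exceed both backgrounds, and could do so in all twenty donors. Even a low frequency would not reassure me, since the brightest tail of lectin binding could resemble a rare antigen-specific population. I do not know that this happens here, but it predicts exactly the result being treated as proof.

Desialylating the probes would be ambiguous, because it could destroy true antibody epitopes along with lectin binding. I need to test the receptor away from the rest of the cell. Expressing paired heavy and light chains from single sorted cells would do that, ideally in multivalent form so that weak but real binding is not missed.

As written, the plan can identify candidate cells but cannot support the budget decision. I would run the screen, sort multi-serotype binders from several donors, and test a modest panel of their recombinant antibodies against each unbiotinylated serotype, alongside an irrelevant antibody in the same format. I would commit to epitope mapping only if individual antibodies bind two or more capsules.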